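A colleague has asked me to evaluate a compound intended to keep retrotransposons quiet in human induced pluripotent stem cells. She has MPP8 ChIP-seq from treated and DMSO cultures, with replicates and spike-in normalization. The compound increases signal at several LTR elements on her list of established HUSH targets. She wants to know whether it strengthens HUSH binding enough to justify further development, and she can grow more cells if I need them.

What she has measured is MPP8, which also binds chromatin independently of HUSH, notably at TRIM28-bound LTR elements. Both pools can occupy one element, so even her established targets could gain MPP8 while losing HUSH. Replicates and spike-ins cannot tell me which pool grew. I need the following steps.

1. I will request TASOR ChIP-seq alongside MPP8 in both treated and DMSO cells. This matters most, because TASOR defines HUSH. Its antibodies are troublesome, so I would tag the endogenous gene. I also need TRIM28 and H3K9me3 maps.

2. I will sort the DMSO peaks into those with both subunits and those with MPP8 alone. I cannot sort by H3K9me3, since HUSH sites can lack it and MPP8-only sites can carry it.

3. I will subdivide targets by TRIM28 occupancy, H3K9me3 and repeat family. LINE-1 and LTR elements stay separate so that opposite changes do not cancel.

4. For each subunit and class, I will calculate log2(treated/DMSO) from normalized signal. Rising TASOR would support stronger HUSH binding. Falling TASOR with rising MPP8 would mean HUSH loss with increased independent MPP8 binding.

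5. The MPP8-only sites will be my internal control. A parallel gain at those carrying TRIM28 would point to an effect outside HUSH.

6. I will check subunit abundance by immunoblot and association by co-immunoprecipitation. If both are preserved while TASOR leaves chromatin, that supports a targeting defect. LINE-1 ORF1 protein will show whether silencing has weakened.

The evidence for this discrepancy comes from mouse embryonic stem cells alone, so the paired profiles must show whether it holds in her human line. There is no correction factor to borrow, and transfer of freed MPP8 to TRIM28 remains a hypothesis. Today I can tell her only that MPP8 binding increased and that HUSH occupancy at TRIM28-bound sites is unresolved.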